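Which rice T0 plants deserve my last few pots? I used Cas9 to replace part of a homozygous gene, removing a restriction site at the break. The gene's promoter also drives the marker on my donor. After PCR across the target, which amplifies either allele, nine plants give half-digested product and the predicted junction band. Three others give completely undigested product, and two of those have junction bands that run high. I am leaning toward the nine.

Pot the three undigested plants first, high bands included. Losing both sites probably signals strong, early cutting, which favors heritable replacement, and a long junction can be real targeting with end joining on one side. The nine look ideal, but your promoter-bearing donor can recombine to make that junction and land elsewhere, while half digestion may reflect changes that miss the germline. Give them leftover pots. Support for this order is limited, and mutations alone can block digestion, so self each plant and genotype about twelve offspring.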